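A gentle spin to clear debris from detergent-free worm homogenate also pellets membranes and their attached proteins. If more of a protein sediments in a mutant, the remaining liquid suggests that the mutant has less, even with a normal loading control.

Rinsing salt from soil minerals after density separation likewise removes organic carbon, probably through dispersal and dissolution. Losses vary among soils and distort comparisons. In each case, samples pay unequally for being cleaned.

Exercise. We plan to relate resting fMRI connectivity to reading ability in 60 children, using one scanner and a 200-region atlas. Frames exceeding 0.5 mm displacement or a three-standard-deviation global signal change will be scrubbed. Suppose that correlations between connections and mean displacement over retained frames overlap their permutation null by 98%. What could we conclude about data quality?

Solution. The quality measure is taken downstream of a removal step. Whenever removal is selective and uneven, inspecting the remainder leaves differences in loss unexamined. Retained frames correspond to the cleared liquid, and scrubbed frames to the pellet or rinse water. The average omits each child's worst movements and does not count frames lost to signal jumps. We could conclude only that connectivity has little widespread linear association with the motion that remains. Calling the data clean would overreach.

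Connectivity can pass this check and still depend on how many frames each child lost. Unlike protein or carbon, the discarded material is unwanted, so tally it without adding it back. Repeat the correlation and permutation for the number of scrubbed frames and the proportion retained, seeking over 95% overlap throughout. Any failure calls for revised denoising or exclusions, then fresh checks, before examining reading scores.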